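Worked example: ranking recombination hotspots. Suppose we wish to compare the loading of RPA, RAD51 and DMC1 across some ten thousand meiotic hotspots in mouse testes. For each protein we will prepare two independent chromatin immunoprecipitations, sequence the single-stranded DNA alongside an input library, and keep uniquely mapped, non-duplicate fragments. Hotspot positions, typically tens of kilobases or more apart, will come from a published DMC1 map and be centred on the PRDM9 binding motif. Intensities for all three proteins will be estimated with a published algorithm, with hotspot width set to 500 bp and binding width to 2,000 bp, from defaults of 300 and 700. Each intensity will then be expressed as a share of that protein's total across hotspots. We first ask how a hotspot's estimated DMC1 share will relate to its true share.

I start with what gets counted: single-stranded fragments recovered with DMC1, pooled over many cells. That responds to how often a site breaks and how long DMC1 stays, so the true share here is a share of occupancy.

What else could supply that signal? Wider windows admit more background and could admit neighbours. But a neighbour would have to lie within a few kilobases, and these are typically tens of kilobases apart. Background in a window about three times wider matters only where it rivals the specific signal, which means the weakest sites. If DMC1 were absent, I would see sparse, input-like coverage without the opposite-strand enrichment flanking each motif, so real loading is distinguishable. Resection extends roughly a kilobase each way, making 2,000 bp a reasonable width, and any common change in the fraction captured cancels on dividing by the total.

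What could hide signal? Unique mapping undercounts hotspots in repeats, and duplicate removal could compress the strongest ones. That compression requires independent fragments to share coordinates frequently. With variable ends spread over kilobases and two strands, I expect little of it at ordinary depth, provided duplicates are defined by both ends.

So I expect estimated DMC1 share to track true share approximately one to one, with rankings largely preserved and very similar to those from the default settings. The weakest hotspots will show the most relative scatter, and a few poorly mappable or closely spaced sites will be outliers.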